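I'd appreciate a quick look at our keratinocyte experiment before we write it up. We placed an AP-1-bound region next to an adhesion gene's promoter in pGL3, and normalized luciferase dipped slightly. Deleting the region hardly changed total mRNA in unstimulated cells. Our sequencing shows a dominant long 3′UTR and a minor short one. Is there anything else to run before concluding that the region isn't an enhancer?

Yes, test whether it improves cleavage at the proximal polyadenylation site. Both pGL3's highly efficient SV40 site and a total mRNA measurement can mask that activity. In both reporters, swap SV40 out completely for roughly 100 bp surrounding the proximal site, then run all four at equal molarity. A gain confined to the proximal pair points to processing, which reduced read-through would support. Also measure long-isoform over total mRNA in deleted and parental cells, with and without AP-1 stimulation. The mechanism's generality is uncertain, but your current assays cannot exclude it.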